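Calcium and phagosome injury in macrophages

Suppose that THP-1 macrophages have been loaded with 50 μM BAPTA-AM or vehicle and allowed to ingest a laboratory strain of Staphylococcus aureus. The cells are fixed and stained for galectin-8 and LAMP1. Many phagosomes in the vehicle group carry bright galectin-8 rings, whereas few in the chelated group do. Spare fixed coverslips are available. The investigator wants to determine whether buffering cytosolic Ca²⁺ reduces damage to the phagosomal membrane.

These images cannot settle the question, because galectin-8 recruitment can itself require Ca²⁺ leaking locally from the injured compartment. Although the protein binds glycans without Ca²⁺, BAPTA-AM can remove nearly all its signal while damage persists or worsens. Neither normalisation nor background subtraction corrects this. Measure damage with galectin-3, whose recruitment survives chelation. Stain the spare coverslips first, then proceed as follows.

1. Prepare vehicle, 50 μM BAPTA-AM and 50 μM EGTA-AM groups, each with and without bacteria. EGTA binds Ca²⁺ more slowly and tends to spare fast, local signals.
2. Choose a bacterial dose and fixation time that give a clear, unsaturated galectin-3 response with vehicle.
3. Stain galectin-3, galectin-8 and LAMP1 together.
4. Segment every channel independently, since searching within galectin-8 masks would discard the phagosomes in question. Count compartments carrying galectin-3 alone, galectin-8 alone or both.
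5. Let D be all galectin-3-positive compartments per cell, or their fraction of all compartments if numbers differ between groups. Calculate ΔD = mean D(with bacteria) − mean D(without bacteria) for each group, and compare groups paired by independent experiment.
6. Report galectin-8 as a separate response, including the fraction of galectin-3-positive compartments that carry it. A combined score would inherit its bias.

Falling galectin-8 with steady or rising galectin-3 suggests failed recruitment. A rise in galectin-3 may reflect more injury or less repair. If both markers fall, confirm protection by measuring release of preloaded dextran. Use dextran for small lesions too, because galectin-3 favours later, extensive damage.

The evidence for this dependence is limited to immunostained phagosomes in human macrophages. Its mechanism is unknown, and off-target chelator effects remain possible.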